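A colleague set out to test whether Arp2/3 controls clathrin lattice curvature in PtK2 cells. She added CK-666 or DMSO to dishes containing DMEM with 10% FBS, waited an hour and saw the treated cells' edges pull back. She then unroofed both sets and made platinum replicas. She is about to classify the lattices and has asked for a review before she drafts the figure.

A figure made from these replicas would probably understate what Arp2/3 does. With 2–10% serum present, CK-666 leaves branched actin abundant, and retracted edges do not show that it has disappeared around clathrin. She should look for branches beside her treated lattices now. If they are common, similar curvature in the two sets would be inconclusive.

The crucial change for the repeat is lower serum. Attached cells should spend about 18 hours in DMEM with 0.1% FBS, then 4 hours in L-15 with 0.1% FBS and 200 µM CK-666, at 37°C without added CO₂. Each 2 mL needs 4 µL of 100 mM stock. She should keep one group in 10% FBS but measure the drug against another given the identical low-serum media with 0.2% DMSO, since starvation modestly increases flat lattice size and number.

Coverslips must then pass rapidly into ice-cold 100 mM PIPES-KOH, pH 6.9, containing 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin, followed by a one-second sonication and immediate fixation in 2% glutaraldehyde. Even 30 seconds in warm, drug-free growth medium lets branches regrow.

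Support for the regimen is qualitative, so her first measurement should be the fraction of lattices contacting branched actin in each group. Most treated lattices should be free of it, with networks preserved in controls. Unbranched filaments do not count.

She can then measure areas and sort lattices into flat, domed and spherical classes. Flat ones should become larger and more numerous, and fluorescence in intact cells should be used to confirm the enlargement. For reversibility, she should wash treated and vehicle cells alike into warm L-15 with 10% FBS and unroof at 30-second intervals. Shapes may be nearly normal within two minutes.

Rods, probably of actin and cofilin, may indicate stress. Detachment calls for omitting overnight starvation and trying 100 µM for 4 hours in 0.1% FBS. If serum must stay, she should label the inhibition partial.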